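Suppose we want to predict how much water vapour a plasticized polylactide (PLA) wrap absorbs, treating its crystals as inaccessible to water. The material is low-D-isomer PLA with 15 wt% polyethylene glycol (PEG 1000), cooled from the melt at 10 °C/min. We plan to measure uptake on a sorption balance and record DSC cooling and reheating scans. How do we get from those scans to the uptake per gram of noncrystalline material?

Crystals release heat in proportion to their mass, but the proportionality depends on their form. Let Q be the heat per gram of PLA, integrated from the melt down to T (°C) against the extrapolated melt baseline. If one form grows, the crystalline fraction is X = Q/Δh, where, in J/g,

Δhα = 45.7 + 0.74T − 0.0011T²

Δhα′ = Δhα − 24.8.

Choosing α′ when the crystals are α therefore multiplies X by Δhα/Δhα′. Near 100 °C this is 109/84, or about 1.3.

This blend invites that choice. It crystallizes with a peak below 100 °C and gives an exotherm just before melting, both of which indicate α′ in neat PLA. Yet it forms α on cooling, so cooling and reheating need separate assignments.

The noncrystalline share of the blend is 1 − 0.85X. An inflated X shrinks that denominator and exaggerates the normalized uptake.

Confirm the form by X-ray diffraction of a cooled, unreheated specimen, comparing its (110)/(200) and (203) positions with neat PLA crystallized at 85 °C (α′) and 140 °C (α). With α confirmed, divide uptake by 1 − 0.85Q/Δhα.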